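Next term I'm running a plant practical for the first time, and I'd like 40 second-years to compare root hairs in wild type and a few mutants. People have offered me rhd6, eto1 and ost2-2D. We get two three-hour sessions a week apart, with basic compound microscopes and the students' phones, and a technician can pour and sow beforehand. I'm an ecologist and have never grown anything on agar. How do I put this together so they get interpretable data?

Use Col-0 wild type, rhd6 (nearly hairless) and eto1 (long hairs), checking backgrounds with the donors. Keep ost2-2D as an optional unknown, since its hair phenotype is less predictable: its overactive proton pump might shorten hairs by acidifying weakly buffered agar.

- Have the technician sow surface-sterilised seed on half MS, 1% sucrose and 1% agar, pH 5.7. Make 25 square plates for 20 pairs, each with six seeds per genotype, coded.
- Chill for three days, then grow upright under lights at 22 °C for five.
- In session one, students photograph roots through closed plates using the 4× objective, plus a ruler at identical phone zoom.
- In session two, they count hairs per millimetre and measure ten per root in Fiji, treating roots as replicates.

Rehearse a month ahead to check that your microscopes can focus through the plates, and keep those pictures as backup. If including ost2-2D, try it then beside wild type, with and without 10 mM MES buffer.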